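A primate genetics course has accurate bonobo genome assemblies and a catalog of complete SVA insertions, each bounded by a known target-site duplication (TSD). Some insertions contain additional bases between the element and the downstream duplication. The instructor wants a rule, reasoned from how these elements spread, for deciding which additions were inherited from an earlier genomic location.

Match short additions to candidate parents' flanks, and trace longer ones by eliminating copied hits.

Transcription past a parent's tail enters its TSD first. An inherited addition therefore begins with that TSD and may end there, after only about 9 bp. This defeats genome-wide mapping but predicts an exact position to check beside related elements.

Each retrotransposition also adds a tail and a fresh TSD pair. Hence hits followed by poly(A), or enclosed with an SVA between TSDs, are probably copies, while the origin lacks both features. Requiring 30 bp or uniqueness would reject real inheritance.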